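Seven lysines lie on the outer face of the membrane protein mouse TMC1, yet a biotin reagent that tags surface lysines labels it poorly. They are probably pressed against the membrane or tied up in a salt bridge, so a protein that reaches the cell surface appears to have stayed inside.

The immune receptor Siglec-1 is also undercounted. It grips sugars on its own cell, which hide it even from a high-affinity antibody, and removing the sugars raises staining. In both cases, the signal depends on the surroundings of a small site as well as on the amount of protein.

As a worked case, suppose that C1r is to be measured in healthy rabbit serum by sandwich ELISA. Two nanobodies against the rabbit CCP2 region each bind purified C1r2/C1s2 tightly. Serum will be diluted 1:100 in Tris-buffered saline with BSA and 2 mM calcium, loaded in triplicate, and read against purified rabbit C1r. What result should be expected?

Here the site's surroundings are C1q and C1s, held with C1r in the calcium-dependent C1 complex. They could obstruct it as the membrane and sugars appear to do above, and Siglec-1 shows that affinity is no guarantee. Since the standard has no partners, suspect a good curve with falsely low serum values.

With human C1r, CCP2 nanobodies can bind the tetramer well and still fail in serum at 1:100, probably because complete C1 shields their epitopes. Chelating calcium allows detection. For rabbit reagents this remains a suspicion, which one plate can test. Dilute serum and purified C1r in PBS with 0.05% Tween-20 and 0.5% BSA, each with and without 5 mM EDTA. If serum alone rises, adopt the EDTA buffer for all samples and standards, and leave calcium out.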